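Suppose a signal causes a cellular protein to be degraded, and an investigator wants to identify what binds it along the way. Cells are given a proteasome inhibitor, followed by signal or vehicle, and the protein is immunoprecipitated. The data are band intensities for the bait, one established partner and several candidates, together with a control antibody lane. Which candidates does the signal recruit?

A partner's band reflects both how much bait was recovered and how much partner each bait molecule carried. Hence the quantity of interest is Q = (partner − background)/precipitated bait, and recruitment is Q with signal minus Q with vehicle.

An inhibitor protects bait, but it may also alter Q, differently for each partner. If it suppresses signal-dependent binding, the difference shrinks even though both arms were treated alike. Meanwhile, the established partner may brighten, making the experiment look sound. No arithmetic on these bands recovers the uninhibited value.

That value must therefore be measured. Because Q already allows for moderate bait loss, complete protection is unnecessary. Run a time course without inhibitor, find an early point where bait and binding are both detectable, and compare signal with vehicle there, using more cells if needed. Before rejecting any candidate that was negative with inhibitor, run inhibited and uninhibited pairs together. This also shows whether the effect applies to your system, which matters because it is little documented and its frequency is unknown.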